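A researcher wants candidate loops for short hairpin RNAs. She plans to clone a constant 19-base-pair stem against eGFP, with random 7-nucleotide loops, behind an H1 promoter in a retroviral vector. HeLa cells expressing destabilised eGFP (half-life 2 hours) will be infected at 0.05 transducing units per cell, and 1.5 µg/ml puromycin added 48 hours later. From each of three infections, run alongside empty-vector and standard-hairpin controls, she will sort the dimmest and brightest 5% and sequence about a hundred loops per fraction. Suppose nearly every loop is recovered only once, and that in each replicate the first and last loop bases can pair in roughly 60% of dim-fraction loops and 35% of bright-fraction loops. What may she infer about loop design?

At this low multiplicity, most selected cells carry one hairpin, and dim cells report stronger silencing. Integration site also affects expression and could put an individual loop in either fraction. However, nearly every loop represents a separate integration, and insertion sites are independent of loop sequence. Position effects therefore blur the comparison, but would not produce the same 25-point difference in three infections. With about 300 loops per fraction, that gap is roughly six standard errors.

She may infer that pairing between the first and last loop bases favours silencing with this stem, plausibly by extending it one base pair. She should prioritise such loops as candidates for individual testing.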